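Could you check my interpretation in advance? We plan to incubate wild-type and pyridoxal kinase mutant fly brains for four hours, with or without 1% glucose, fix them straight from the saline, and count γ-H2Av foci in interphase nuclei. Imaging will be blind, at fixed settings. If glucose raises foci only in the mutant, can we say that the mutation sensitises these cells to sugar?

Subjective focus counting would be the usual objection, but blind imaging at fixed settings answers it. Your design does resemble ones in which the experimental condition interferes with sample preparation, so that groups treated alike end up prepared differently. With this mutant in 1% glucose, about 40% of mitotic cells keep their spindles in colchicine, which can cost you scorable metaphases.

That trouble requires an assay that depends on drug-induced arrest. You fix directly and score interphase nuclei, so you have no arrest to fail. The 1.7 mM tyrosine used to halve colchicine resistance in chromosome preparations has no job to do here.

Run your four groups as planned, treating each brain as a replicate, and compare the glucose response between genotypes. A clearly larger rise in the mutant would support greater sensitivity to sugar, as measured by DNA damage signalling.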